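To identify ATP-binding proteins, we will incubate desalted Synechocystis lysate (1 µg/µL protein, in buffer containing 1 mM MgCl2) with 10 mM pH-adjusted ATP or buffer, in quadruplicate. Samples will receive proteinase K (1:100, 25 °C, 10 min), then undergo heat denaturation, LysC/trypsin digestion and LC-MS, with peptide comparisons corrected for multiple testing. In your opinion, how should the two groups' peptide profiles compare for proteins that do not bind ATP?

Many proteins that do not bind ATP should look the same in both groups, but those that depend on Mg2+ are likely to differ and be scored as hits.

The reason is the tenfold excess of ATP over magnesium. ATP binds Mg2+ with a dissociation constant of roughly 0.1 mM, so 10 mM ATP will lower free Mg2+ from about 1 mM to something like 10 µM. The buffer controls suffer no such loss, and desalting has removed most of the lysate's own reserve. This roughly hundredfold drop crosses the range over which many protein sites bind the ion. Ribosomes will loosen, and enzymes such as Rubisco and enolase can lose their metal, changing which sites proteinase K reaches. Their binding partners may change too.

Adjusting the pH does not prevent this. Nor will four replicates and multiple-testing correction remove it, because the changes will be real and reproducible.

I recommend adding ATP with approximately equimolar MgCl2, on top of the 1 mM already in the buffer, and adjusting the amount so that calculated free Mg2+ matches the control. Include an ATP-free condition in which a chelator lowers free Mg2+ to about 10 µM, to identify the magnesium-sensitive proteins. Changes that persist at matched free Mg2+ will be much better candidates for ATP binding, whereas the present design would mix the two classes in one list.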